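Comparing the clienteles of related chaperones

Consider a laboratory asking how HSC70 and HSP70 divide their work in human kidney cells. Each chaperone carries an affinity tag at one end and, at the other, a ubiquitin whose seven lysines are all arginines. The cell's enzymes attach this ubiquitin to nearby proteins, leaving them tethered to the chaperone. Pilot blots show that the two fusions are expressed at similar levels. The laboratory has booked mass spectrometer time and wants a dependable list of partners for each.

Traps of this kind can fail when the fused ubiquitin retains lysine 48. HSC70 may then lose virtually all its hits while HSP70 is unaffected, probably because chains on that residue direct the conjugates to the proteasome. The usual precaution is a K48R substitution. Here every ubiquitin lysine, including residue 48, is already arginine in both baits. No rebuilding is called for, and the ordinary procedure applies.

1. Prepare a matched control for each bait by deleting ubiquitin's final two glycines (ΔGG), which prevents attachment. Include a ubiquitin-only control as well.
2. Examine lysates by blot. Each active fusion should produce a ladder of conjugates, and its ΔGG counterpart should not.
3. Purify about twelve active and twelve ΔGG samples per bait under denaturing conditions, and measure them by mass spectrometry. Halving the replication may cost most of the list.
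4. Normalize intensities to the recovered bait, and fill missing values by drawing from the lowest 5% of intensities.
5. Compute each protein's enrichment as its mean active intensity divided by its mean ΔGG intensity. Reassign the sample labels at random 1,000 times to obtain p-values, and hold the false discovery rate at 5%.
6. Remove proteins captured by ubiquitin alone. Repeat the experiment independently and favor recurring partners, expecting only about a quarter to a half of a list to appear every time.
7. Distinguish likely clients with a substrate-binding mutant, such as HSC70 V438F. Clients should tend to disappear while the major co-chaperones remain.

Recovery of HOP, HIP and HSP90 indicates that the trap is working. This is a better guide than list length, which varies with cell state and replication. Because both baits carry the same ubiquitin and neither can seed chains at residue 48, reproducible differences can be read in the usual way, as candidate partner preferences to be validated.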